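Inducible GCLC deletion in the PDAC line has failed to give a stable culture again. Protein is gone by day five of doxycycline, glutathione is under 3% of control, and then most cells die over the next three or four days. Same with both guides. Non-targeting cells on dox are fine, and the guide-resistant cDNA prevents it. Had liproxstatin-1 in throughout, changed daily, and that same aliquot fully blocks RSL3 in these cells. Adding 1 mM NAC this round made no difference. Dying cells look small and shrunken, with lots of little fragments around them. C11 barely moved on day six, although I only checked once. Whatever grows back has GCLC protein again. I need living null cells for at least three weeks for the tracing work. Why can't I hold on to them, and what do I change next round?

My best bet is that glutathione loss is killing them by apoptosis, which liproxstatin won't prevent. Your controls make it on-target, and shrinkage, fragmentation and flat C11 fit how GCLC-null PDAC cells can die. NAC supplies cysteine, which they can't turn into glutathione without GCLC. The regrowth is escapers taking over.

Next round, I'd run a small plate with these arms, keeping liproxstatin throughout:

1. Add 3 mM plain reduced glutathione (0.92 mg/mL, freshly dissolved, pH checked) plus 100 µM β-mercaptoethanol from the start of dox, refreshing every two or three days. This is your best chance of lasting cultures. Use both, since glutathione alone can support a few days' growth but almost no colonies. Don't count on glutathione ethyl ester, which may not refill the pool.
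2. Add 20 µM Q-VD-OPh from day three. Even partial protection, with cleaved caspase-3 in untreated nulls on days six and seven, would confirm apoptosis. Include the floaters in the blot.
3. Try 3 to 5% oxygen with 1 mM pyruvate and 50 µg/mL uridine. Glutathione also supports iron-sulfur cluster assembly, so mitochondrial failure could be the trigger. Falling aconitase activity or respiration before death would point there, and would explain Q-VD only delaying the loss.

Results with these supplements vary between labs, so check yours by seeding 1,000 to 3,000 nulls per 60 mm dish and counting colonies at days 10 and 17. Follow live cell counts through day fourteen, and repeat C11 on days five to eight with an RSL3 control, since one reading could miss a late rise.

If the combination works, single-cell clone in it, keeping the small, late colonies. Confirm several nulls by sequencing and western, and freeze them early. Recheck GCLC weekly. Intracellular glutathione should stay depleted, so you may be able to trace in this medium. Treat controls identically, because glutathione supplies unlabelled glutamate, cysteine and glycine, and β-mercaptoethanol increases cystine uptake. If that interferes, wash both out and label before caspases activate.

If it fails, derive the clones with your guide-resistant cDNA carrying a degron tag, then degrade it for each experiment. Partial knockdown or titrated BSO is another fallback for three continuous weeks of low glutathione. For most central metabolites, though, a 24-hour label on days four to five could get you data now.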